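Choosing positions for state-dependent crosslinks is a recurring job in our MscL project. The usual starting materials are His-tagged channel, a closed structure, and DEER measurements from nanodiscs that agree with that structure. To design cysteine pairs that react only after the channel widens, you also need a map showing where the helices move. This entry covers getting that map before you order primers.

1. **Reconstitute in DSPC, keeping DOPC as a control.** Thin lipids seem suited to a flattening channel, yet DMPC and DOPC discs leave MscL closed, while longer DSPC favors expansion. The mechanism is unsettled, and the evidence comes only from E. coli MscL.
2. **Stay well below DSPC's 55 °C transition.** Combine channel, untagged MSP1D1 and lipid (in 20 mM cholate and 0.05% DDM) at 1:1:80 by moles for 40 minutes at room temperature. Underfilled discs may supply tension, so heat or extra lipid could be counterproductive.
3. **Add adsorbent beads overnight at 4 °C, then purify on nickel resin.** This removes detergent and empty discs.
4. **Repeat DEER before making grids.** Proceed when DSPC consistently differs more from the simulated closed distribution than the control does, because another closed map cannot guide your design.
5. **Collect plenty of images and classify without symmetry initially.** Expanded particles vary in shape.
6. **Design several pairs per helix contact.** The map will probably locate helices without resolving side chains.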